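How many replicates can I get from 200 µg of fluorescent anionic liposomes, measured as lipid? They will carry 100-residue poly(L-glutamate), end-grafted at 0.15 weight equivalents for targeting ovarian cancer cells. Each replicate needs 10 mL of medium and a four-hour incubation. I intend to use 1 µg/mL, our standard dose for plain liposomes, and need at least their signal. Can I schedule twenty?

Your arithmetic borrows a dose from an uncoated particle, assuming that a coat can only help. But a coat also covers whatever was binding before, and tightly packed, end-tethered chains probably obstruct contact.

In one ovarian cancer line, your format associates about tenfold less than bare liposomes, although the same polymer adsorbed over poly(L-arginine) associates about tenfold more. Other grafts can help, as hyaluronan does in CD44-rich liver cancer cells, but with yours, twenty replicates' worth may stretch to only two.

Budget about 2 mg for twenty, plus a pilot, because recovering signal by raising the dose is an extrapolation. Run bare liposomes at 1 µg/mL beside grafted ones at 1, 3, 10 and 20 µg/mL. Subtract autofluorescence, correct for brightness and interpolate the matching dose, checking viability and wash background. Schedule from that dose, or change to layered particles if the signal plateaus too low.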